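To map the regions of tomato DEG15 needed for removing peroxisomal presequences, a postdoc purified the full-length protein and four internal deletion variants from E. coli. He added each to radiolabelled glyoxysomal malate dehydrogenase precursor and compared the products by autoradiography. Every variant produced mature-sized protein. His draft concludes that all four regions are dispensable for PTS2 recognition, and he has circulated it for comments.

The gel cannot support that conclusion. In vitro, this precursor is cut at the correct position even by proteases that do not recognise PTS2. A variant could have lost all specificity and still score as normal, and the full-length preparation may never have had any. The comparison must rest on thiolase and glyoxysomal citrate synthase precursors.

1. Translate both with radiolabel and clear aggregates at 50,000 × g for 20 minutes. Keep malate dehydrogenase merely as an indicator of proteolysis.
2. Purify the enzymes fresh and inspect them on a gel, because DEG15 can degrade overnight at 4°C, and size exclusion is no lasting cure.
3. Combine 10 µL of enzyme with 10 µL of substrate. Compare 2 mM calcium plus calmodulin with 2.5 mM EDTA/EGTA at 30°C, for three hours and overnight.
4. Run buffer-only and inactive-enzyme controls and mature size markers. If available, use plant-derived dimer to verify cleavability and set thresholds.
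5. Separately, incubate each enzyme with 0.13% β-casein at 30°C, sampling at 0, 4 and 24 hours. Loss of casein reveals general protease activity.
6. Credit a protein with specific processing only when both deciding precursors give discrete mature products absent from the negative controls. Inhibition by chelators strengthens the case. Cleavage of malate dehydrogenase alone is a failure.

Even the full-length protein may fail with calcium and calmodulin present, possibly through incomplete folding. He should then express the variants in a deg15 knockout plant, preserving their peroxisomal targeting signal and using full-length DEG15 as the positive control. He can immunoblot for precursor and mature thiolase and malate dehydrogenase, as both depend on DEG15 in plants. Any inactive variant must be shown to accumulate as protein, since transcripts cannot exclude instability.

Experience with bacterial DEG15 is narrow and this assay is unvalidated, so the tomato enzyme may behave differently. That makes the plant-derived control especially useful.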